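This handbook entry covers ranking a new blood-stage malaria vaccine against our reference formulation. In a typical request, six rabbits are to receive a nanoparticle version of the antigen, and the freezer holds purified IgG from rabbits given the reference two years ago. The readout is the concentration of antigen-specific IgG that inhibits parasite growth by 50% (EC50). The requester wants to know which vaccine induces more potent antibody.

Each EC50 comes from an animal in a particular cohort, and identically vaccinated cohorts can differ two- to threefold. Evidence is limited, so check yours in step 3.

1. Randomize one batch of rabbits among candidate, reference and negative controls, and immunize them together, because re-assaying frozen IgG cannot remove cohort differences.
2. Calculate the geometric mean EC50 ratio and confidence interval from concurrent groups only, since they share a cohort.
3. Run the archive alongside, separately. Departure from its original values suggests drift or storage damage. If it holds steady, departure from the fresh reference suggests cohort or vaccine-lot effects.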